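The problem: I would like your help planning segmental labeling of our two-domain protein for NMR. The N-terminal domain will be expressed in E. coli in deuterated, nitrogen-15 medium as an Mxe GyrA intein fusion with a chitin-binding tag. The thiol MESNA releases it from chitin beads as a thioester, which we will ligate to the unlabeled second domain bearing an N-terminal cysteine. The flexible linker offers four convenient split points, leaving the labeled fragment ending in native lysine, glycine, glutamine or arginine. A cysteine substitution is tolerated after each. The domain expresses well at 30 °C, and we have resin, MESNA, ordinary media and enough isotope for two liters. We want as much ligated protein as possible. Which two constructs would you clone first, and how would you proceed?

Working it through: Your terminal residue has to serve at three stages: the fusion must survive in the cells, cleave with MESNA, and yield a thioester that ligates. On ligation alone, glycine is the clear favorite because it is unhindered, while the other three react at workable rates. None is a slow beta-branched residue or proline, and cysteine is tolerated everywhere, so those concerns eliminate nothing.

However, that ranking comes from ready-made peptide thioesters. Yours begins as an intein fusion that continually forms a hydrolyzable thioester inside the bacteria. Anything cleaved there loses its chitin tag and cannot ligate. A short induction in rich medium may hide this loss, whereas deuterated minimal medium usually means a much longer one. Heavy water may slow hydrolysis too, so I cannot predict the balance, but good expression of the domain at 30 °C says little about how much fusion will remain intact.

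Does that rule out glycine? Its accessibility could favor hydrolysis, but cleavage within an intein also depends on active-site fit, so I would keep it and pair it with a different residue. From general knowledge of intein fusions, arginine is more suspect for premature cleavage, although preferences vary between inteins. Glutamine thioesters can cyclize to a six-membered imide. Lysine can form a lactam, but the ring is less favorable and its amine is mostly protonated near neutral pH.

I would therefore clone glycine and lysine, with moderate confidence in the pair and less about which will win. Before committing the two liters, grow about 20 milliliters of each in the actual deuterated medium, using adapted cells, and compare induction at 30 °C with about 18 °C. Sample early and late for intact fusion versus free domain on a gel, keeping thiols out of the sample buffer because they cause cleavage themselves. Carry each through MESNA release and a small ligation.

Then scale up whichever condition gives the most ligated product per milliliter of culture, ligating the fresh, concentrated thioester near pH 7 with an excess of the inexpensive unlabeled domain.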